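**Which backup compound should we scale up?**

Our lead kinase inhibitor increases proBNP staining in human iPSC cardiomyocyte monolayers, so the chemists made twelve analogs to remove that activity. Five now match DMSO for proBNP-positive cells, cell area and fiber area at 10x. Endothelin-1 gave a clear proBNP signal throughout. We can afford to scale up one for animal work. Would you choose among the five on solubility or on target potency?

**Best answer**

First find out whether the five have lost the activity or merely weakened it. In these cells, an analog could still induce NPPB several times over and match DMSO in all three image readouts. Passing with endothelin-1 only shows that you can detect a very large response.

Put the series through qPCR for both NPPA and NPPB. Dose cultures at least 30 days old for 24 hours, serum-free and below toxic concentrations. Include DMSO, your lead, endothelin-1 and 10 nM bryostatin-1, which tests sensitivity to moderate induction. Normalize each Cq by subtracting the average of two reference genes, then compute fold change as 2^−(ΔCq analog − ΔCq DMSO). Your n is the number of differentiations, preferably four or five.

Derive a cutoff from DMSO variation (1.5-fold is only a starting guess). Clear an analog when both positive controls respond and the upper confidence bounds for both genes are under that cutoff, and repeat any close calls. Then weigh solubility and potency among those that remain. Induction doesn't prove a heart would enlarge, but you should know about it before paying for synthesis.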